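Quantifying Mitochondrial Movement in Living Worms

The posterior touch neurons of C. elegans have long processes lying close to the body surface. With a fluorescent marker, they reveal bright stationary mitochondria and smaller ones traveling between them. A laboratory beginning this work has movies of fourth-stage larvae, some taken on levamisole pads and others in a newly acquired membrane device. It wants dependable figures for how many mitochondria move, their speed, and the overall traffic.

Combining the movies would mix different physiological conditions. Levamisole at 3 mM roughly doubles the moving fraction, whether or not the worm is compressed, while anterograde speed is about a quarter lower than under drug-free restraint. Establish its effect in your preparation first.

1. Assign stage-matched worms to device alone, drug on agarose, or device plus drug. Hold device pressure constant. The combined group is essential because it separates the drug from the mounting.

2. Use one axonal region, movie length, and definition of movement. At three frames per second, require at least 0.6 μm over five frames. Verify in every group that stationary jitter stays below this threshold and that small, faint movers are equally detectable.

3. Calculate each animal's moving fraction as number moving divided by total number. Calculate flux per hour per 100 μm as 100 × number moving ÷ (hours recorded × micrometers observed). Report fraction, flux, and speed separately, splitting the last two by direction.

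4. Compare fractions by analysis of variance with corrected pairwise tests. Allow about 15 animals per group for a twofold difference. Flux is noisier, so choose its sample size from pilot variance.

5. Examine the combined group. Resemblance to drug alone implicates levamisole, whereas resemblance to device alone points to the mounting.

6. Use drug-free recordings for baseline motility and turnover, since extra encounters between moving and stationary mitochondria may inflate turnover estimates. When levamisole is necessary, match dose and exposure across groups. Never pool treated and untreated movies, and confirm identical immobilization before calling a twofold difference biological.

These expectations rest on limited evidence for one neuron type, stage, and dose, and the mechanism is unknown. Restrained worms may also differ from freely moving ones. Repeat the calibration for other cargoes, doses, or drugs, especially metabolic poisons such as azide.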